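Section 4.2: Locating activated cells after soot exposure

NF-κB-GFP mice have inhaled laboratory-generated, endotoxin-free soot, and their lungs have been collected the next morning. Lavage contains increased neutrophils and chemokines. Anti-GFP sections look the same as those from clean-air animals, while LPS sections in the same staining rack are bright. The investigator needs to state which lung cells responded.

Likely cause: Mild activation may lie below the stain's detection limit, although this explanation is unproven. Bright LPS slides validate only strong signals, so exclude no cell type.

Remedy: Find the transcriptional peak by whole-lung qPCR. Purify type II cells and neutrophil-free macrophages at that time, sampling macrophages earlier too. Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz in at least four independent preparations, normalising to Actb and Hprt. Score a population as responsive when several transcripts consistently rise above the same population from time-matched clean-air mice. Reporter signal is not required.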